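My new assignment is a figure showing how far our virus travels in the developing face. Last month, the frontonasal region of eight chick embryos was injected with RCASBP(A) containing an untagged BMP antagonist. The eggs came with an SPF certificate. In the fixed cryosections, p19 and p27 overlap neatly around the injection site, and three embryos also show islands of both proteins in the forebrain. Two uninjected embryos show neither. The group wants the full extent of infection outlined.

Islands like these can arise in two ways. The vector may have spread, or the embryo may be making Gag from inherited proviruses, as SPF embryos often do. Both routes yield p19 and p27 together, so the overlap tells me nothing about the source. Endogenous expression also differs between flockmates. If a third of embryos had it, two controls would both be negative with probability (2/3)², or about 44%.

I need the envelope, since our vector is subgroup A and the inherited loci are E. I will incubate spare sections overnight at 4°C with chicken anti-subgroup A serum, starting at 1:5000, followed by fluorescent anti-chicken IgY. Support for this antiserum is thin, so I will titrate it on known infected and uninjected tissue and include a secondary-only slide. Ideally, I will also find uninjected Gag-positive tissue and confirm that it stays dark. If the antiserum fails, I will hybridize with a probe for the A-specific regions of gp85.

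My outlines will follow the envelope signal, both in the face and in the forebrain.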